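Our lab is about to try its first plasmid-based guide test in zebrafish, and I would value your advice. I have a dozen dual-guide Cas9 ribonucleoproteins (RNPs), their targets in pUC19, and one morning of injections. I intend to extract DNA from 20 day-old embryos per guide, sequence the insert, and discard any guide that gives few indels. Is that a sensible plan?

A quick whole-embryo extraction would make active guides look weak, because it detects too little plasmid editing in zebrafish. The support for this is practical experience, with no documented side-by-side test. Isolate nuclei for all twelve guides. Start with 3 fmol of RNP and 10 pg of plasmid per egg. At 24 hours, homogenize the embryos cold, pellet, resuspend, and spin twice through a 1 M sucrose cushion (5,000×g, 8 minutes, 4°C). Extract DNA from that pellet, sequence the insert, and keep the guides that score highest there.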